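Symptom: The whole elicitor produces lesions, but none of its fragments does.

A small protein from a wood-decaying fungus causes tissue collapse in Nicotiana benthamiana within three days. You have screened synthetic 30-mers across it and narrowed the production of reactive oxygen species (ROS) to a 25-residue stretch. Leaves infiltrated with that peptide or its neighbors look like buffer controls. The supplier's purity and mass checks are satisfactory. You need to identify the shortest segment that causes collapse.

Possible cause: Free peptides can give false negatives for cell death. A segment may trigger only ROS as a peptide yet kill when attached to a carrier. Discarding it could lead you to report too long a minimum or to pursue a second epitope that does not exist.

Remedy: Map death with carrier fusions, and continue using peptides for ROS.

1. Finish the ROS map in luminol leaf-disc assays at 1 µM. Retest negatives at 10 µM and compare the half-maximal concentrations (EC50) of trimmed peptides.

2. Clone the core, the core with four native residues on either side, and successive truncations behind an N-terminal His tag and maltose-binding protein (MBP). Express them in E. coli and purify on nickel resin. Do not cleave off the carrier.

3. Titrate the full-length protein from about 1 nM to 1.5 µM. Use one molar dose for all fusions, well above the EC50 for death. For an EC50 near 20 nM, use 1 µM.

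4. Put identically purified MBP and the full-length fusion on every leaf. Compare the core fusion with exactly the same segment as a free peptide. Score on days two to five in three independent experiments.

5. Accept a negative only when the fusion repeatedly resembles MBP while a longer fusion kills. Verify the insert by mass, because losing it barely shifts a gel band.

6. Scan the core with alanine substitutions, using fusions for death and peptides for ROS. Shared essential residues support one epitope. Confirm that inactivating changes abolish both responses in the full-length protein.

Limits: The evidence comes from one protein family, with little comparison of exactly matched segments. The mechanism is untested, and higher doses or capped ends may or may not rescue a peptide. Step 4 shows whether format matters for yours. Give each minimum with its readout, format and dose, because a lethal fusion does not show that the segment works alone.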